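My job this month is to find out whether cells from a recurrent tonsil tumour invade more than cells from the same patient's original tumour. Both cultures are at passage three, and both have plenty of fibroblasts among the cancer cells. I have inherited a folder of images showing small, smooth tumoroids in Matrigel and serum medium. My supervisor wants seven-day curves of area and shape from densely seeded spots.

Collagen I would be the easy addition, but these cultures bring their own fibroblasts. They could crumple a collagen-containing gel by about day five, leaving me comparing stromal pulling strength, if any wells survived. So the matrix stays at 4 mg/mL Matrigel with nothing added, and the medium has to do the work.

I will make one batch for both cultures: one part complete Endothelial Cell Growth Medium 2 to one part fibroblast-conditioned medium. That means DMEM/F12 with 10% fetal bovine serum, taken from 80–90% confluent tumour fibroblasts, centrifuged and filtered at 0.22 µm.

In a 96-well plate, I will give a 30 µL gel bed two hours, top it with 10 µL more and inject 5,000 cells in 5 µL before that layer firms. For shape, I will calculate perimeter²/(4π × area), with higher values meaning more ragged edges.

Few isolates have been tried this way, so both of mine get a full-length rehearsal. I want to see intact gels, no fibroblast sheet on the plastic, and both populations present on E-cadherin and vimentin staining.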